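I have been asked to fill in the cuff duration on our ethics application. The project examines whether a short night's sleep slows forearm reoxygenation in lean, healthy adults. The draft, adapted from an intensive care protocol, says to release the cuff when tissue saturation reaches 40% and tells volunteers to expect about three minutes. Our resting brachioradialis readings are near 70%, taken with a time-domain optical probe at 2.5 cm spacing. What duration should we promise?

The promise depends on how quickly our own instrument's reading falls. Time to target is baseline minus target, divided by rate. Losing 30 points in three minutes requires 10 points per minute, which is believable on some clinical continuous-wave monitors. I cannot carry that over, and neither deeper sensing nor a muscle oxygen-consumption calculation would justify doing so.

For our configuration, about 4 points per minute is the better starting value. That makes the wait (70 − 40) / 4 = 7.5 minutes. Ordinary rates of 3 to 5 give six to ten minutes, and any flattening would lengthen it. The consent form would badly understate the discomfort, while a five-minute safety limit would stop most tests before the target.

I will propose a fixed three-minute occlusion, expecting release near 58%. We will fit reoxygenation from release to the baseline crossing, anticipating around 1 point per second.

These values have limited support beyond one instrument design, so I will request a pilot phase to check first-minute slopes, with occlusion verified by an absent finger pulse.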